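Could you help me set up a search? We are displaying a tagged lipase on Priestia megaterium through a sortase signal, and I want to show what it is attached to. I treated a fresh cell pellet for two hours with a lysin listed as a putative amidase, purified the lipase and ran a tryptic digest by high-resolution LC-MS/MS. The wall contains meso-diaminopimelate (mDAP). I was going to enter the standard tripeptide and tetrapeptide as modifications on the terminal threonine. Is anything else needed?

Yes, add stems that start at D-Glu. Your lysin's cut is unproven, and the pellet has hydrolases of its own. Anchors freed from intact C. difficile by the presumed amidase CD27L can lack L-Ala, although that may not carry over to your system.

First, keep your candidates and add the trimmed forms: 301.127 Da for positions 2–3, 372.164 Da for positions 2–4 ending in Ala, and 358.149 Da for those ending in Gly. Allow dimers with either or both stems trimmed, and retain sugar-bearing candidates.

Next, and most importantly, inspect every 372.164 Da hit by hand. Your standard tripeptide has that exact mass, so the software could report a flawless match with alanine at the wrong end. A trimmed stem loses Glu (129.043 Da) while keeping Ala, gives y ions shifted by 243.122 Da and loses C-terminal Ala (89.048 Da). The standard tripeptide should lose 71.037 and 200.080 Da. Accept an order only when several ions agree and lipase residues cannot explain them.

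Finally, confirm attachment through threonine-containing y ions carrying mDAP alone (+172.085 Da). Alanine-free stems would give further support for trimming.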